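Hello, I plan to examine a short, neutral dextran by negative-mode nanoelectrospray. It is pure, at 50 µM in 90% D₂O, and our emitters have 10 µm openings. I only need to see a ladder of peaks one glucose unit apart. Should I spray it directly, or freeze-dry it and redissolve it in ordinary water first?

The familiar objection is that exchanged hydroxyl hydrogens will add mass, but about three extra daltons per glucose won't obscure your ladder.

A subtler issue is carrying a solvent into a detection step that might be sensitive to it, since that can make plentiful material look scarce. D₂O does this to many peptides and proteins in negative mode, apparently by spreading their signal over sodium adducts. With those, I would ask for an H₂O comparison.

The loss requires a susceptible analyte, however, and your tube contains only a neutral polysaccharide. These, like RNA, are largely unaffected, so changing solvent would buy you little. Spray it directly with your usual emitters, and allow for deuterium when you label the peaks.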